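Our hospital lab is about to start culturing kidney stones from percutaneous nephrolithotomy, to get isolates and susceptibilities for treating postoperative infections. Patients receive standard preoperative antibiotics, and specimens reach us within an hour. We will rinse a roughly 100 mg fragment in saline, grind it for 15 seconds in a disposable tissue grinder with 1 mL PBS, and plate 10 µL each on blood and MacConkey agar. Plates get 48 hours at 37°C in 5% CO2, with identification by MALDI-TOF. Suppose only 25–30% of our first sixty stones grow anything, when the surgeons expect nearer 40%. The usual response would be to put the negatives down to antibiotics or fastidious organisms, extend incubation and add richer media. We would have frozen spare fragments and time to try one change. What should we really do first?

With sixty stones, we would have 15 to 18 positives against an expected 24. Sampling error is about four stones, and the surgeons' figure may come from different patients and methods, so the gap alone is weak evidence. Still, we should ask what our negatives mean.

Antibiotics could suppress growth, but they are standard for these patients, and rinsing and dilution reduce carryover. Richer media cannot revive killed cells anyway. Fastidious organisms are possible, but the main causes of postoperative infection, such as E. coli, Proteus, Klebsiella and enterococci, grow readily on blood agar within 48 hours. An hour in transit should not trouble them.

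Now let us follow the material. We put 100 mg into 1 mL and plate 10 µL, so each plate sees about 1 mg of stone. One colony corresponds to 100 colony-forming units per fragment, even with perfect release. A fragment yielding 50 would leave both plates blank about 37% of the time. Brief grinding may also leave bacteria in grit that settles away from our sample. We have borrowed a urine-sized inoculum without establishing that rinsed stones from treated patients carry enough organisms for it. If they do not, richer media would also stay blank, and we might wrongly blame the antibiotics.

We can test that within a single homogenate, which avoids differences between fragments. Growth from a large inoculum beside a blank 10 µL plate would point to sampling, while two blanks would make low counts a less likely explanation. I am fairly confident this is the best first test, though we cannot predict that it will reach 40%.

So we should plate more. We grind the spares from negative stones as before, then compare 10 µL with 200 µL of resuspended homogenate, grit included, keeping media and incubation unchanged. We include a few previously positive stones to show that organisms survive freezing, and a processed PBS blank, since larger volumes also pick up more contaminants.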